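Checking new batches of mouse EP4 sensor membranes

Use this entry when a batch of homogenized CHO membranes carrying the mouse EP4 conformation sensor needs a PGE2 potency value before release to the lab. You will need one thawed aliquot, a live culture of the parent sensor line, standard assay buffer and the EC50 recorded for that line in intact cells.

1. Plan for an EC50 10 to 30 times the recorded value, because prostanoid receptors often lose affinity on disruption, even with unamplified sensors in matched buffer.
2. Dose eight half-log points spanning 0.3 to 1,000 times that value, if soluble, since the cellular range may stop short of saturation.
3. Verify the plateau before normalizing, because a truncated curve understates the EC50.
4. Measure the actual shift against the live culture, because evidence across laboratories is mixed and applying it to homogenized CHO membranes is an extrapolation.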